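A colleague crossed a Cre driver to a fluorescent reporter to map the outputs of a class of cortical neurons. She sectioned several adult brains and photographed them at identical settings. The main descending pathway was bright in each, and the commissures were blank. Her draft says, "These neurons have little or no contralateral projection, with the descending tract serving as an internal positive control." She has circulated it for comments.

Trace the population from one hemisphere with a strong Cre-dependent virus before keeping that sentence. The descending tract proves only that dense bundles are detectable. Isolated thin axons may fall below detection in every animal, and bilateral reporter expression disguises their endings as local branches.

Choose a contrasting color. Against a red reporter, try 200 nL of AAV2-CAG-Flex-ArchT-GFP for three to four weeks. Test several source regions, make some injections large, and give little weight to negatives from small ones. Check that infected cell bodies carry the reporter and stay within the chosen layer and hemisphere. Search consecutive sections of the opposite cortex, beginning with the matching area, as well as the commissures, because endings may be found where no crossing is seen.

Meanwhile, the draft should read, "No commissural axons were detected with the reporter, which does not rule out a contralateral projection." Such misses are documented too narrowly to say how common they are, so her conclusion may survive. A negative viral result should specify regions and injection sizes, ideally with independent single-axon tracing.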